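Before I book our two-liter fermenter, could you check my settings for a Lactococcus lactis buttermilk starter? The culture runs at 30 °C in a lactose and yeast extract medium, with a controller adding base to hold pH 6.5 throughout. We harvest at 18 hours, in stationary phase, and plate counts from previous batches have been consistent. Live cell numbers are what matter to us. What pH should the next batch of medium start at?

Your controller holds the pH throughout the run, so start at the usual 6.5. Testing a much more alkaline start makes sense in uncontrolled overnight cultures, where acidic waste drives the pH down and cells can die before harvest. Your vessel receives base as the acid forms, so that fall never happens, and an alkaline start would only move the cells away from a pH that suits them.

Calibrate the probe, fill the base reservoir, and run as before. At 18 hours, check the pH log and plate your normal dilutions.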